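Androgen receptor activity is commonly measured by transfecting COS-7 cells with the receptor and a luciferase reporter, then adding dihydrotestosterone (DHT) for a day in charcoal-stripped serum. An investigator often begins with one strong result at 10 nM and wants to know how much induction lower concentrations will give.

Predict low doses only from measurements with the same promoter and cells. Scaling down by receptor affinity can overestimate induction tenfold or more, because transcription may rise more steeply, and need far more hormone, than binding suggests. Expect the natural PSA promoter to give about 1-fold at 0.1 nM and only 1- to 2-fold at 1 nM, where a reporter with tandem response elements responds well. Findings differ among laboratories, so test both reporters with vehicle and 0.1, 1 and 10 nM DHT, then add doses where the signal climbs.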